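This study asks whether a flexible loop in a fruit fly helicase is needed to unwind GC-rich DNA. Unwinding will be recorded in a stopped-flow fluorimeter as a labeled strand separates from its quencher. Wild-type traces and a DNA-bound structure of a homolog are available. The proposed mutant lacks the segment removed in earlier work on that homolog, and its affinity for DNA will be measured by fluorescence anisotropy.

The conventional analysis would read slower unwinding with unchanged affinity as proof that the loop drives strand separation. However, borrowed endpoints can include an ordered hinge residue that positions DNA, and its loss alone could produce both observations. Activity on an easier, AT-rich duplex would be equally ambiguous.

Before cloning, we will therefore inspect both endpoints in the structure and list nearby DNA contacts. Our primary comparison will be between wild type and an interior deletion retaining all of them. The borrowed deletion will be interpreted only beside a version restoring the suspect residue and a full-length protein carrying alanine at that position. If no suspect stands out, we will shorten the deletion from each end separately.

Every protein will be checked for folding and assayed across a thousandfold concentration range. The outcome will be the concentration that unwinds half the substrate in a fixed time.

We will assign the defect to the hinge if the interior deletion and restored version are active while the alanine mutant is impaired. We will report a probable role for the loop body if folded, hinge-sparing deletions remain defective. Either conclusion will apply only to unwinding of the substrates tested.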